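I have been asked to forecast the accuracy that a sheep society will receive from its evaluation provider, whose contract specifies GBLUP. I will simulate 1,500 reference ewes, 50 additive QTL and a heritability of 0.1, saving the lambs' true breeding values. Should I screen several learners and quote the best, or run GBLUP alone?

Noisy phenotypes would ordinarily make validation a worry, but I can score against true values.

I do notice that few causes lie behind many predictors, which can reward a method that picks out the strong ones. With about 50 QTL, a tuned random forest can overtake GBLUP, probably by focusing near the largest loci, and this reference size and heritability favour it.

For that to change my answer, though, the society would have to be able to receive forest predictions. Its contract fixes the method. A forest might well win, yet the accuracy delivered would be unchanged. I will run GBLUP alone on 20 replicates, correlate its predictions with the lambs' true values, and report the mean and standard error.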